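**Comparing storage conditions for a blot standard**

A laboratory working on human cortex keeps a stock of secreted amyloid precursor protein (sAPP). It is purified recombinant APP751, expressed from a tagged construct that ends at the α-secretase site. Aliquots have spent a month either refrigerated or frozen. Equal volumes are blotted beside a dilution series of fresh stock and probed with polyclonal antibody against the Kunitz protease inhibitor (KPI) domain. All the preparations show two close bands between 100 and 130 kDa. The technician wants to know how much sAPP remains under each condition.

Anti-KPI recognises a domain that several proteins share, so the meaning of its signal depends on what the sample can contain. In cortex extracts it can detect an extra band near 100 kDa that antibodies specific for sAPPα and sAPPβ do not recognise, possibly immature APP or the related protein APLP2. The upper band can also contain full-length APP. With such tissue, one measures only the upper band aligned with the cleavage-specific signals and calls it pooled APP-KPI.

Here the sample is a purified product of a construct ending at the α-secretase site. That construct cannot make full-length APP, and no tissue is present to contribute other KPI proteins. Both bands represent the recombinant protein, plausibly with different glycosylation. The ordinary approach of summing them is correct, and discarding one would undercount the stock.

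1. Use an exposure in which neither band is saturated, and check that transfer was even across the membrane.

2. Draw one box enclosing both bands, and apply the same dimensions to every sample and standard lane.

3. Subtract background measured in an equal area of nearby clear membrane.

4. Plot the corrected signal of the fresh dilutions against the amount loaded. Confirm that the stored samples fall within the linear part of this curve, and reload any that do not.

5. Read the amount in each stored sample from the curve. Calculate the percentage remaining as 100 × amount measured ÷ amount expected from the same volume at the starting concentration.

6. Average independently stored aliquots for each condition, and report the spread as well as the mean.

The result can be reported directly as the percentage of sAPP remaining. No additional antibodies are needed to assign the bands, because the way the material was made already establishes what it is.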